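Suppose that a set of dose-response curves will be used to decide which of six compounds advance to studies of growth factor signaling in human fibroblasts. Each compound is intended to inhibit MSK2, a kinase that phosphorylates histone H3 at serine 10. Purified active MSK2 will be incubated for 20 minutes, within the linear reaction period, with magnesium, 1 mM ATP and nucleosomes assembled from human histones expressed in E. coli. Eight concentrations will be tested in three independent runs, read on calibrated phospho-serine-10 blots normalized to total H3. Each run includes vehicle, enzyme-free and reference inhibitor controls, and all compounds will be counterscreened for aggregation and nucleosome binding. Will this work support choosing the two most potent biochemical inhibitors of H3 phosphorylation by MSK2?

At 1 mM ATP, compounds that compete for the nucleotide site will look weaker than they would in a low-ATP assay. For competitive inhibitors of one enzyme, though, the half-maximal concentration rises by the same factor, one plus the ATP concentration divided by its Michaelis constant, so their order is preserved. A noncompetitive compound would gain a relative advantage, but it would enjoy that advantage in fibroblasts too, where ATP is also millimolar. The condition suits the decision.

I next wonder about histones made in bacteria, which lack the usual eukaryotic modifications. That would matter if MSK2 needed a priming mark, but the active kinase can phosphorylate serine 10 on unmodified H3, and the tail protrudes from the nucleosome. Unmodified tails actually help the readout, because neighboring methylation or acetylation can interfere with phospho-serine-10 antibodies. There should also be essentially no starting phosphorylation, which the enzyme-free control will confirm.

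A compound could lower the signal without specifically inhibiting the kinase, either by forming aggregates that trap protein or by binding nucleosomes and hiding the tail. Both mechanisms are covered by the counterscreens. With purified enzyme, other cellular H3 kinases and phosphatases are not there to confuse the result, and electrophoresis separates H3 from compounds that might disturb optical detection.

The remaining question is whether blots are precise enough for ranking. Calibration ties band intensity to product, total H3 corrects for loading, and sampling within the linear period makes product proportional to rate. Eight concentrations in three independent runs should resolve severalfold potency differences, with the reference inhibitor revealing drift between runs. Two nearly equal compounds might swap places, but choosing either would then sacrifice very little potency. Permeability and selectivity could differ in cells, although those lie beyond the biochemical comparison being made.

Yes, I am confident that this design can support choosing the two most potent biochemical inhibitors of H3 phosphorylation by MSK2, and the work should proceed unchanged.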